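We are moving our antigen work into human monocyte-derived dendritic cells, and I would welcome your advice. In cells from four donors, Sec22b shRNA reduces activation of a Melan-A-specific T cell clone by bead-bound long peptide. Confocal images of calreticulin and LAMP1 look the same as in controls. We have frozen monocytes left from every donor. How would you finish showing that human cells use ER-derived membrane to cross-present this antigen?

Calling this ER dependence now could fold a second defect into your answer. In mouse dendritic cells, Sec22b shRNA can leave ER and lysosome stains intact while almost wiping out endosomes that store insulin-regulated aminopeptidase (IRAP). Lacking IRAP is sufficient to make phagosomes mature faster and cross-presentation falter. The endosome evidence comes from a single unrescued hairpin, so neither its relevance to human cells nor its responsibility for your result is assured.

Thaw cells from each donor, repeat the knockdown, and label Sec22b alongside IRAP and syntaxin 6, a second marker of that compartment. Keep LAMP1 as your control. Record ten or more confocal planes without saturation, using the same settings for both hairpins. Within each donor, plot single-cell marker means against remaining Sec22b.

Should both markers fade in Sec22b-poor cells, isolate phagosomes after a 20-minute bead pulse and a zero- or 40-minute chase. Measure LAMP1 and Rab7 for maturation, and calnexin for ER delivery. Should both persist, endosome loss is an unlikely explanation. Either way, verify specificity by expressing shRNA-resistant Sec22b.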